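To learn whether misshapen gut stem cells are merely dying, fly geneticists block death with the protein DIAP1 and see whether the deformity remains. Unfortunately, DIAP1 can make the cells larger, and nobody knows why. Since large cells have wavier edges anyway, the treated group can look deformed through size alone.

Yeast geneticists look for faulty size control by measuring how much a newborn cell grows before committing to divide. A sluggish mutant adds little volume even when its timing is normal, and is wrongly flagged. Both measurements blend the property of interest with a bystander.

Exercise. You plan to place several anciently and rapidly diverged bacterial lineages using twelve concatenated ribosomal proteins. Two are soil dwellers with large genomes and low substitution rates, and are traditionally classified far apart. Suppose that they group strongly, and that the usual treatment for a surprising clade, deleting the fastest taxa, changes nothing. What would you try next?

Solution. The two lineages share a property, other than ancestry, that affects how alike they look. Any such property can select a group by itself. As size adds to waviness and slow growth subtracts from volume gain, slow substitution preserves similarity. Moderately fast lineages may still be attracting one another, leaving these two as a residue that you would mistake for a new taxon. The evidence comes mainly from a single protein, so in a concatenation this is a possibility to test.

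Cells can be compared at equal size, but lineages seldom come in matched sets. Instead, order all taxa by divergence without consulting the tree. Use unique substitutions at near-invariant sites, and the attachment of 100 separately added random sequences under parsimony. Delete taxa receiving at least 5% of attachments, repeating for roughly four rounds. Then redo both measures with each remaining lineage's slowest member, because close relatives hide each other's changes. If the soil lineages are consistently least diverged, report the grouping as inseparable from a rate artifact.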